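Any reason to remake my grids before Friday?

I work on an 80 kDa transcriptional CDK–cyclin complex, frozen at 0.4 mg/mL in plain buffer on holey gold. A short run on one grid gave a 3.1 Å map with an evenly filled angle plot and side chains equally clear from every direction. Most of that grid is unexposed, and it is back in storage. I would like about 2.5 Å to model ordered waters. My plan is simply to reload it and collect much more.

Best answer: Go ahead and reload it. The usual reason to remake grids of a complex this size is severe preferred orientation, where most particles show one face and the map streaks along that axis. Extra movies do little in that case, and a lysine-rich peptide added before freezing is worth trying. Your evenly filled angle plot and uniformly clear side chains show that you already have the views you need. You can skip additives and keep the stage flat.

What you most likely lack is signal, which more particles will provide. Check that the grid has not picked up frost, then target unexposed squares with ice like that in your first run. At 300 kV, reasonable settings are roughly 0.5 Å per pixel, 70 electrons/Å² and an underfocus of 0.8–1.8 µm.

Allow for tens of thousands of movies, because resolution improves slowly with particle number. Follow the refinement live, then do your usual CTF refinement and per-particle motion correction. Nobody can promise 2.5 Å, but your plan is the right way to pursue it.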